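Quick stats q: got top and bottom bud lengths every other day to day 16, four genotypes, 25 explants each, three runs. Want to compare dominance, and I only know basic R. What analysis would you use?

I'd use the relative growth index: the longer branch divided by the sum of both, where 0.5 means equal growth and 1 means complete dominance. Count explants where neither bud grew separately, and drop them before running the code.

Plot each explant's curves first and count how often one bud wins, both grow together, or the second starts as the first stops. That late catch-up can hide dominance, so pick one day when the leading branches are still elongating in all genotypes. If speeds differ much, score at a fixed leader length instead. Either is approximate, so report the counts too.

Average by genotype and run, with both coded as factors, so that runs are your replicates:

```r
d$rgi <- pmax(d$top, d$bottom) / (d$top + d$bottom)
m <- aggregate(rgi ~ genotype + run, subset(d, day == 10), mean)
fit <- aov(rgi ~ run + genotype, m)
summary(fit)
TukeyHSD(fit, "genotype")
```

Substitute your chosen day, and show individual explants in the figure, because the index often forms two clusters.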